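It seems safe to assume that acid conditions which free lipid A from one bacterial strain's lipopolysaccharide will work for the next. Yet another strain can remain mostly uncleaved, perhaps owing to different core sugars, while still yielding a clean spectrum.

Similarly, a new RNA polymerase can look feeble in the alkaline buffer of the standard T7 enzyme because it prefers mild acidity. Both procedures shortchange a sample whose needs differ from the reference's.

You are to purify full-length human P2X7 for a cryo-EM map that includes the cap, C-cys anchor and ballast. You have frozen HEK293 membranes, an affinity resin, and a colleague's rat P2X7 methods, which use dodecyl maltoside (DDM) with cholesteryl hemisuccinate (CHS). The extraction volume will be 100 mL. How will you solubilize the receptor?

Your only guide was written for a relative, and copying it could put your sample outside its own working range.

| Reference | Newcomer | Setting | Loss |
|---|---|---|---|
| Familiar strain | Resistant strain | Hydrolysis strength | Lipid yield |
| T7 enzyme | New polymerase | pH | RNA output |
| Rat P2X7 | Human P2X7 | CHS supply | Cytoplasmic density |

The last row rests on qualitative observation, with no established mechanism. At the rodent level of 8 mM CHS, the human extracellular and transmembrane domains reconstruct, while the parts you want look disordered.

Give the human receptor about 17 mM CHS with 40 mM DDM. For 100 mL, sonicate 2.04 g DDM and 1.03 g CHS Tris salt into solution. Mix with the membranes for 90 minutes at 4 °C, clarify, and continue with the ordinary downstream buffers. Check for complete particles by early 3D classification.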